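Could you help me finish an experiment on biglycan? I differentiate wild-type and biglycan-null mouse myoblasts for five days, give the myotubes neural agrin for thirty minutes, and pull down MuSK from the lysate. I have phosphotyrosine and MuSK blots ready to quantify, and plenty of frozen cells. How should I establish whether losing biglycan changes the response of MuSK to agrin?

Most people would divide phosphotyrosine by precipitated MuSK and stop. That denominator includes internal MuSK, which agrin cannot reach. A matrix knockout can alter surface abundance at a constant total, so fewer accessible receptors, each more strongly activated, could look normal.

1. Thaw both genotypes and plate dishes for vehicle, agrin and surface labeling.
2. Obtain R, the vehicle-subtracted phosphotyrosine/MuSK ratio, from the first two sets.
3. Leave the third set unstimulated, since activation can drive internalization. Apply membrane-impermeable biotin, quench, lyse and collect on streptavidin.
4. Obtain S as captured MuSK over captured transferrin receptor, and T as total MuSK in the input. Probe for surface LRP4 too, because it binds agrin and could contribute to a difference.
5. Scale everything to wild type within each experiment. Calculate R × T/S, then average.

Check that transferrin receptor is stable across genotypes, cytosolic proteins stay out of the capture, and omitting biotin removes the signal. Present R, S and the corrected value together. The last estimates activation per surface receptor, but cannot prove that biglycan regulates MuSK directly.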